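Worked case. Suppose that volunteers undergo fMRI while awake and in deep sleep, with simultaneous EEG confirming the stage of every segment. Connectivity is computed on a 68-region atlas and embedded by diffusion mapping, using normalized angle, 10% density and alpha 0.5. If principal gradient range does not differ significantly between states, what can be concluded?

One might doubt that the volunteers really slept, but the EEG settles that. The remaining difficulty is that a negative finding would rest on one severely reduced version of the data. A test cannot register differences that were removed before it was applied.

In this case each region is represented by about seven connections, and the kernel narrows the spread of their similarities. Comparable processing can miss anaesthetic contraction in macaques, probably by flattening contrast. Whether human sleep behaves likewise is unestablished, but declaring the gradient preserved would risk a false negative.

Conclude only that these settings detected no change. With coarse atlases, cosine similarity or 50–90% density may reveal effects that the defaults miss, whereas adjusting alpha is unlikely to help. Specify beforehand a primary analysis, such as cosine at 10%, plus normalized angle at 10%, 50% and 90%. Verify that all graphs are connected, compare states within each setting, and publish all four standardized effect sizes, noting whether their directions agree.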